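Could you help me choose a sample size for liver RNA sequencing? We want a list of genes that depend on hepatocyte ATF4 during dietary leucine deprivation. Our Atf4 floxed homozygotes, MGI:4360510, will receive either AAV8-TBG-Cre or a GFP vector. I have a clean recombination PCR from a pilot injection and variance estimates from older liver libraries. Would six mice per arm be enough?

No sample size will help if your GFP arm also lacks ATF4. This allele is reportedly null without Cre, because its cassette interrupts the first splice donor. That evidence comes from one colony and does not cover liver protein, so check yours first. Sequence the insertion junctions, then blot liver from leucine-deprived wild types and Cre-free homozygous littermates, confirming stress by eIF2α phosphorylation. Divide homozygote ATF4 by wild-type ATF4, both corrected for background and loading. If only the wild types respond, move to hepatocyte knockdown or a validated allele, and we will calculate power for that design.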